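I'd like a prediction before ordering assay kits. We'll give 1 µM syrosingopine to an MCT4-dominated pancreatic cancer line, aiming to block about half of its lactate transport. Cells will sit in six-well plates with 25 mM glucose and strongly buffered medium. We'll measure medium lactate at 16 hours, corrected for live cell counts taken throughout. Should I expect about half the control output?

The first thought for most people would be that treated wells may hold fewer cells, but your counts account for that. Look instead at the assumption that halving a pathway's capacity halves its traffic. Passive flow depends on both the ease of passage and the force behind it. If supply continues while passage is restricted, that force grows until outflow catches up.

In your cells, the force comes from cytoplasmic lactate and protons. With little lactate outside and steady pH, roughly doubling internal lactate makes up for halving permeability. Pancreatic lines can tolerate such a rise, so I would expect output close to control after a lag. You might then wrongly decide that the drug is inactive.

Do check this, because other labs find lasting decreases in breast cancer and osteosarcoma lines. Add early and intermediate samples, and compare the later slopes.

Also measure what your dose achieves. Equilibrate cSNARF1-loaded cells with 30 mM lactate for five minutes, then remove it quickly, with syrosingopine in both solutions. Multiply the initial rate of pH rise by intrinsic buffering capacity, obtained by stepwise ammonium removal, and divide by internal [H⁺] × [lactate] to get permeability. Use the calibrated dye to track resting intracellular pH too, since a slip from 7.2 to 7.1 can itself remove about 20% of flux. Normal output with halved permeability means compensation. Halved output supports export limitation only if permeability has halved and intracellular pH has held.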